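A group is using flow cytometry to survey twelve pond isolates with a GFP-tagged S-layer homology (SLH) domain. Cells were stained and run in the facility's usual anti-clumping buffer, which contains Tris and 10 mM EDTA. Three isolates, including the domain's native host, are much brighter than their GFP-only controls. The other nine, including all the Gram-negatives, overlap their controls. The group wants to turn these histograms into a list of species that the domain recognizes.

Every histogram came from cells in EDTA, which releases lipopolysaccharide and disrupts S-layers. Consider what that does to the signal.

Let S be the binding sites available on a native cell, f the fraction still functional after treatment, and D the deeper sites uncovered. Above background, fluorescence roughly follows these relations:

Untreated signal ∝ S

Treated signal ∝ fS + D

The group wants to know whether S exceeds zero. If f and D are small, a treated cell is dark even when S is large. If D is large, it is bright even when S is zero. Treated cells therefore cannot determine S, and the nine dark isolates are unresolved. Taxonomy cannot supply S either, because an SLH domain can label Gram-negatives that lack its usual wall polysaccharide. S must be measured directly.

1. Split all twelve washed, exponential-phase cultures into untreated and treated portions.
2. Start with about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, with or without 10 mM EDTA, for one hour at 37°C. Wash twice and acquire in EDTA-free fluids.
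3. Include GFP alone and a mutant with the conserved binding-motif arginine changed to alanine. First confirm that the mutant fails to label the host.
4. Gate out debris, which may bind probe, and check intactness by phase contrast.
5. Read each pair. Signal only without EDTA counts as recognition. Signal in both fits an anchored ligand, though the ligands could differ. A gain with EDTA suggests masked or occupied sites. Two dark samples mean no detectable binding to that strain.
6. Where signal disappears, pretreat with EDTA, wash, restore divalent cations, and stain. Recovery favors a cation requirement, while continued darkness favors ligand loss.

Support for this effect is qualitative and limited to one domain, so only the paired samples will show how much it matters here.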